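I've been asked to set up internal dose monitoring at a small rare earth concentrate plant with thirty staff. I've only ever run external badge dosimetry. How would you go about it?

I would base the programme on personal air sampling, since the main internal hazard is usually inhaled dust carrying the thorium and uranium series. Unlike a badge, it gives dose indirectly, from concentration, time, breathing rate and a dose coefficient. Agree the method with your regulator first, as they may require an approved dosimetry service.

- Characterise the feed, product and residues by gamma spectrometry. Chemical or thermal processing can separate radium, lead and polonium from their parents, so check equilibrium.
- Divide the staff into three to five groups with similar work, including maintenance. Start with six to ten full-shift samples per group, using inhalable heads at 2 L/min and field blanks. Measure particle size and choose heads validated for it, since some undersample coarse dust. Resample high individuals, and review groups whose geometric standard deviation reaches 2.5.
- Weigh the filters, wait about a week for radon and thoron progeny to decay, then count gross alpha, correcting for efficiency and self-absorption. With only about 1 m³ of air per sample, expect counts lasting several hours.
- Multiply each group's arithmetic mean concentration by hours worked and 1.2 m³/h (1.7 for heavy work) to get intake. Apply ICRP 137 coefficients or your regulator's values, assuming 5 µm particles until measured and low solubility for mineral concentrate. Convert gross alpha to individual nuclides first, since the Th-232 chain emits six alphas per parent decay.
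- Measure radon and thoron progeny separately, especially in enclosed stores.

Add these doses to the badge results. Below about 1 mSv a year, an annual check is generally enough. From 1 to about 5 or 6 mSv, sample each group quarterly, and above that assess people individually and prioritise dust control. The usual limit is 20 mSv a year.

Air sampling can understate thorium intake, by an uncertain amount, so check with bioassay after incidents, long service in dusty jobs or doses approaching 5 or 6 mSv. Use repeated 24-hour urine samples by ICP-MS, plus lung counting where feasible. First confirm that the expected signal exceeds detection limits and dietary background in unexposed controls, as low intakes may not show. Have the dosimetry service convert results to intake, and investigate persistent disagreement with air estimates for the same period. Urine becomes more useful if you handle soluble compounds.

If you lack a low-background counter, send the filters out for the first year. Meanwhile, dust mass multiplied by the material's activity per gram gives a cheap first estimate, and will probably point you to drying, bagging and cleanup.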